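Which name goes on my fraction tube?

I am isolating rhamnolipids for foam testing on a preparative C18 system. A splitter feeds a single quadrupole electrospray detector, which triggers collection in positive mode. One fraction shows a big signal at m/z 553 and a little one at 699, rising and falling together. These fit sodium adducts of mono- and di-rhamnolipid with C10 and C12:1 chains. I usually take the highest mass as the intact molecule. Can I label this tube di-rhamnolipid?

Best answer: Label it "putative mono-rhamnolipid" for now. Besides stripping rhamnose off, electrospray can apparently add one, so your highest mass may be made inside the detector. A real di-rhamnolipid normally elutes ahead of its mono partner, which you can verify on your gradient with standards. A faint 699 that exactly tracks 553 is a suspected artifact.

The addition mechanism is only inferred, and intensity cannot settle the direction, so take an HSQC spectrum of the fraction. A single anomeric correlation near 4.6–4.8 and 99–100 ppm supports one rhamnose, though NMR can miss traces.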